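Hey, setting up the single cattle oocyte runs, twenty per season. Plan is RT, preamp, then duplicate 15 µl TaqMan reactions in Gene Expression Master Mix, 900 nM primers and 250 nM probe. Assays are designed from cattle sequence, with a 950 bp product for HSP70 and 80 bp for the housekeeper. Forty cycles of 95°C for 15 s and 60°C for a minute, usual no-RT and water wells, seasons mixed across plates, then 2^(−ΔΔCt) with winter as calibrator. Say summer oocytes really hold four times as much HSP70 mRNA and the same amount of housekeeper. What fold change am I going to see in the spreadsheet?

I'm looking at what makes the signal: probe cleavage as polymerase copies the target each cycle. Four times the template means two cycles earlier only if the product doubles. The 80 bp housekeeper should manage that, but 950 bp is far beyond the usual 50–150 bp for this chemistry. With one minute at 60°C, many strands will go unfinished and cannot template the next round. RT and preamp will also favour the short target.

Would the calibrator cancel this? It cancels a constant yield loss, but not a shallower amplification slope. At 1.7-fold per cycle, a true fourfold difference spans 2.6 cycles and reads as about sixfold. At 1.5, it spans 3.4 cycles and reads as about elevenfold. Much lower, and single-oocyte samples may never cross threshold.

I also wonder what would appear without any HSP70 mRNA. Inducible HSP70 is intronless, so genomic DNA gives the same product. An oocyte's few copies should matter little unless cumulus cells remain or long cDNA is scarce, and no-RT wells carried through preamp will show that.

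So I wouldn't expect a trustworthy four. Most likely HSP70 will be late, erratic or undetermined, especially in winter, leaving no usable fold change. If it amplifies consistently, I'd expect an inflated value, roughly six to ten or more. Before using the oocytes, I'd redesign HSP70 to 70–120 bp, include DNase treatment, and confirm matching efficiencies on a dilution series taken through preamp. Then you should see about four.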